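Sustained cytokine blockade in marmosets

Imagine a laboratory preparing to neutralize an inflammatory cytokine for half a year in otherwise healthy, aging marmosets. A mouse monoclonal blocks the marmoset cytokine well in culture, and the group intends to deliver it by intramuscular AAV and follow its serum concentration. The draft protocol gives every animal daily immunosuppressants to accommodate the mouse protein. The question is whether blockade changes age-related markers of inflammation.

The daily drugs, which could themselves shift inflammatory markers, are being prescribed solely on the basis of the antibody's origin. Anti-drug antibodies (ADA) can extinguish vectored expression, but origin alone does not predict when. In SIV-infected rhesus macaques, mouse variable domains can persist for months without such drugs. Whether healthy marmosets will tolerate this antibody is unknown, which makes a small drug-free pilot the right first step.

Fuse the unchanged variable domains to marmoset constant regions, add a tag for serum ELISA, and include three tandem miR-142 target sites in the 3′ untranslated region. Give the vector intramuscularly to two or three capsid-seronegative marmosets of the intended age and health. Measure serum antibody, ADA and cytokine-neutralizing activity through week 13.

Interpret ADA alongside the antibody concentration, since an early response can subside while expression continues. If both are undetectable, examine the vector. If antibody collapses while ADA rises, try another clone, framework grafting or immunosuppression. If antibody settles at a neutralizing concentration, remove the daily drugs from the protocol and run the study.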